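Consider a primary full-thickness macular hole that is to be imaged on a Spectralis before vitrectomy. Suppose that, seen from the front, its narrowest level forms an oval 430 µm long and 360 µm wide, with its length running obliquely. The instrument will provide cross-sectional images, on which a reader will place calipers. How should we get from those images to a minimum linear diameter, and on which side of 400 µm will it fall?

The usual 19-line horizontal raster reads about 50 µm below radial scans on average, regrouping about one hole in five. Geometry suggests why. Each section shows a chord of the oval, and a chord reaches 430 µm only by passing through the center along the long axis. Horizontal chords here must be shorter. Centering removes the offset, while 24 radial sections, 7.5° apart, bring one within 3.75° of that axis. So acquire those sections, choose the widest, and measure its narrowest gap parallel to the pigment epithelium. Record the result, here nearly 430 µm, as radial and above the cutoff.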